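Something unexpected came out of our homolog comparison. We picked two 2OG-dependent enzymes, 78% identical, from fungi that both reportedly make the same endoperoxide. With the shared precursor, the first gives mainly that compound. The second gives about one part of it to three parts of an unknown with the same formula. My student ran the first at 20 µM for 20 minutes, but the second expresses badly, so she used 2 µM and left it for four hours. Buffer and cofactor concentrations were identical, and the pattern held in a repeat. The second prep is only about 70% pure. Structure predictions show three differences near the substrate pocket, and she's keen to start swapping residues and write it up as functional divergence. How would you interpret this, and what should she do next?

I wouldn't call it functional divergence yet. The second reaction ran twelve times longer, and my best bet is that the enzyme makes the same endoperoxide, which then isomerises. If she adds the usual 50 to 100 µM Fe(II), nearly all of it is unbound at 2 µM enzyme. Free Fe(II), kept reduced by ascorbate, can cleave the O-O bond and give an isomer of the same formula. Something in the impure prep could also contribute. The repeat shows that the result is reproducible, but it carries the same confound.

She should first rerun the second enzyme with and without added iron, since copurified metal can be enough for turnover. If omitting iron shifts the product to the endoperoxide, the unknown is probably an artifact. If the enzyme is inactive that way, she can add back up to about one equivalent.

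The direct test is to incubate purified endoperoxide for four hours in buffer alone, in the full cofactor mix without enzyme (with and without iron), and in that mix with the second prep, both active and boiled. Conversion without protein points to chemical rearrangement. If it needs active prep, she should test a mock purification from empty-vector cells, or add a size-exclusion step and see whether the activity follows the enzyme.

Alongside that, she should run both enzymes at 2 µM with minimal iron, correcting for purity, and sample at about 5, 20, 60, 120 and 240 minutes. Each sample should be extracted with an internal standard, kept cold and analysed promptly. An unknown that appears after a lag and grows at the endoperoxide's expense is a secondary product. A steady ratio from the earliest points, differing between enzymes at similar conversion, suggests real branching. Leaving the first enzyme's usual reaction for four hours is another easy check.

It's also worth isolating enough of the unknown for NMR, since its structure may explain its origin, and the two compounds may have quite different UV or MS responses. If she can get extracts of the second fungus, she could look for it there.

If the difference survives those checks, she has a good project. I'd then make the three single swaps and the triple in the well-expressed enzyme, followed by the reciprocal of whichever matters. At 78% identity there are dozens of other differences, so chimeras are the fallback if the pocket swaps do nothing. She can design primers now, as the controls should take only a few days.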